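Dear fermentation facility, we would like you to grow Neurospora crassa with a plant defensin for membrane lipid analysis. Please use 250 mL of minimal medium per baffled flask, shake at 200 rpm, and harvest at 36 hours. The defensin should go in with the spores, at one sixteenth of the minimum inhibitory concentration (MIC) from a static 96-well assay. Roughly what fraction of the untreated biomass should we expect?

We can't yet give you a fraction, since the number that sets your dose comes from a culture quite unlike the one you are ordering. Potency depends on an organism's circumstances as well as on the inhibitor. Change aeration, volume and growth time together, and the same concentration may have a very different effect.

A sixteenth of the well-plate MIC sounds as though it should give a nearly full harvest, but we suspect that could be a serious overestimate. The antifungal protein AfpB, present from inoculation in strongly shaken Penicillium digitatum, can block growth at around a sixtieth of its plate MIC. Even at MIC/130, only about a twentieth of the biomass forms, and richer medium and extra spores do not prevent this. The evidence is narrow and the effect unexplained, so your defensin might not share it. If it does, your order could yield no lipid sample.

We suggest starting with eight flasks under the exact conditions you requested: one untreated, and seven in twofold steps from MIC/16 to MIC/1,024. We would weigh them at 36 hours, extend the series either way if necessary, and repeat the promising doses. That should give the fraction you need. If your interest is only the immediate lipid response, we could instead grow the mycelium first and test an exposure of one to three hours.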